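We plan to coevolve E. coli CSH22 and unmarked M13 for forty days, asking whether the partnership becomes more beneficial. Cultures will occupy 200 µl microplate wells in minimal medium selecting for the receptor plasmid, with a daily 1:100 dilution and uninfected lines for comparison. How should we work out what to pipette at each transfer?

No fresh hosts enter these wells. M13 can then disappear from most populations while growth keeps improving, whereas about 1% uninfected ancestor maintains it.

Carryover is 200/100 = 2 µl. At similar densities, 1% of that is 0.02 µl of overnight ancestor, equivalent to 2 µl of a 1:100 dilution. Medium makes up the remaining 196 µl.

The newcomers bring gene flow and horizontal transmission, so pipette 196 + 2 + 2 µl for controls too. Freeze samples regularly and verify phage by spotting filtrates on ancestral lawns, with PCR for negatives.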